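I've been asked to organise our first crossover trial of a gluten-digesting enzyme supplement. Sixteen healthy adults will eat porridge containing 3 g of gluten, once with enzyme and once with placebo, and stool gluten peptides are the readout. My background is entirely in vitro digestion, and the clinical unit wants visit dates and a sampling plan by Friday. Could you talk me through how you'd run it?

I'd run a randomised, double-blind crossover over five weeks, with eight people in each order and a gluten-free diet throughout. Give the unit these dates, counting from a Monday:

- About two weeks beforehand, take consent and coeliac serology while volunteers still eat gluten. Exclude those with constipation or taking acid suppressants.
- On day 1, start the diet and hand out food and collection kits.
- On days 13 and 14, collect baseline stools.
- On day 15, serve the porridge after an overnight fast, with enzyme or placebo at the first mouthful. Collect every stool for eight days.
- On day 28, collect a washout sample.
- On day 29, give the other treatment and collect likewise, with final returns on day 37.

Check that baseline and washout samples are negative before dosing, using rapid strips if necessary, and reserve backup visits a week later. Don't dose early because stools turn negative. After a normal diet or 3 g of gluten, peptides can reappear a week or more later and count against the wrong treatment. Two weeks is cautious but unvalidated, so keep sampling through the washout in your pilot.

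Weigh and homogenise whole stools, then compare total peptide excreted within each person, because spot concentrations vary widely. Freeze aliquots and run both of a volunteer's periods on one plate.

Use certified gluten-free oats and one gluten batch, and keep the enzyme out of hot porridge. Pilot the placebo meal in two people to set dilutions. Your in vitro skills will help too: check that the enzyme destroys the ELISA's epitope and doesn't keep working during extraction.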